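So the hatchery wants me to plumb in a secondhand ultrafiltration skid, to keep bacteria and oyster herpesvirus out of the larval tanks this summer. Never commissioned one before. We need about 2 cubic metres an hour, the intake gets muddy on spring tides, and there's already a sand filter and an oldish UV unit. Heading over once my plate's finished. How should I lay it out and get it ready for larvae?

Run it as intake, settling tank, sand filter, 100 µm strainer, ultrafiltration, covered tank, UV, then larvae, with no bypass.

- Confirm seawater compatibility and pores around 0.02 µm or finer (500 kDa at most). Ratings are nominal, so 750 kDa fibres may pass infectious herpesvirus despite its size. Replace membranes that dried out or froze.
- Size for 3 cubic metres an hour, roughly 60 square metres of membrane, to cover mud and downtime.
- Clean and chlorinate within the maker's limits, including downstream pipework.
- Pressure-decay test before use, then daily, since broken fibres let pathogens through.
- Backwash with filtrate every 30 to 60 minutes, more often on spring tides.
- Replace the UV lamp and clean its sleeve.

Before stocking, flush until total chlorine is undetectable, check Vibrio plates and herpesvirus qPCR before and after treatment, and run a 48-hour larval trial against known good water to catch toxic residues. The safe dose for larvae is uncertain, so treat qPCR-positive filtrate as infectious, recheck the fibres and go tighter if they're intact.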